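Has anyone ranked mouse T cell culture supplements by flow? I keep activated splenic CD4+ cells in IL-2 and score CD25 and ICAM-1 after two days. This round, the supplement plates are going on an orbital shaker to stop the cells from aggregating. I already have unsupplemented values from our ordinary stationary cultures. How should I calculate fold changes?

People usually divide by the stationary control, but that confuses supplement effects with shaking effects. In activated primary human CD4+ cells, mild agitation can decrease surface CD25 and ICAM-1 despite IL-2, which could mask a supplement's benefit. Reports are few and inconsistent, and mouse cells may behave differently, so check yours.

Run each mouse's cells with and without supplement, both shaken and stationary, in matching plates. Using live-cell fluorescence intensity, calculate log2(shaken / stationary) without supplement. A negative value reveals a lowered baseline. Rank supplements by log2(supplemented / unsupplemented) within each condition.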